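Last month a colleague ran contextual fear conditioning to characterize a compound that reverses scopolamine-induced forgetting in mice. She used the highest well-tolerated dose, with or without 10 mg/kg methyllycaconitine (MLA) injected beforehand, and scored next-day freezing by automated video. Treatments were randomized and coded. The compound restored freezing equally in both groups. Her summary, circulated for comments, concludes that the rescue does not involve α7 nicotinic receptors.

The behavioral work is careful, but the conclusion assumes that MLA blocked the receptors in the brain. Its brain concentration tends to be under a tenth of that in plasma, and occupancy at this dose may be only 15–20%. By the competition formula, 1/(1 − f), where f is the occupied fraction, a fifth to a quarter more agonist would overcome it. Her high compound dose could easily supply that margin.

The low occupancy estimate is not well replicated, and injected MLA does work in some laboratories, so she should test it directly during the following revision.

1. Amend the summary to say that MLA failed to reduce the rescue, but that α7 remains a candidate because brain blockade was not established.

2. Obtain NS-6740, a brain-penetrant α7 desensitizer capable of about 98% occupancy at 10 mg/kg subcutaneously. Make sure it suppresses the compound's α7 currents in vitro, and look for interference at other targets, remembering its micromolar inhibition of 5-HT3A.

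3. Let measured occupancy decide the blocker and dose, as everything else depends on this. Allow about four additional mice per dose and for vehicle, copying the conditioning route and timing. Filter forebrain homogenates after five minutes at 4°C with 0.5–1 nM tritiated A-585539. Remove nonspecific counts, determined with excess MLA, and compute percent occupancy as 100 × (1 − treated/vehicle specific binding). Vary the incubation length to detect underestimation from dissociation.

4. Repeat conditioning with nearly saturating blockade and a modest compound dose that still rescues reliably. Start with the blocker 10 minutes before the compound and 40 minutes before training.

5. Demonstrate that the blocker has no effect of its own on freezing or exploration, and that it prevents rescue by a standard α7 agonist.

If the rescue disappears, α7 is implicated. If it survives verified blockade, she has evidence against α7 channel activation, and knockout mice could test the receptor's remaining signaling.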